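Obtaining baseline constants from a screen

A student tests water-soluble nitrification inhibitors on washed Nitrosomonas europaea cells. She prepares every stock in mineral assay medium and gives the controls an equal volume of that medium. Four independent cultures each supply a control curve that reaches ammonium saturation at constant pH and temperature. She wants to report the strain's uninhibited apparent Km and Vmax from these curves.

The controls received only medium, so they already provide solvent-free kinetics. Reuse becomes doubtful when controls contain DMSO, which at 0.1% can reduce both constants by roughly a tenth to a third despite normal growth, apparently more in Nitrosospira multiformis than in this species. That effect varies between laboratories, and anyone using DMSO should check it against solvent-free curves.

Here no further experiment is needed. Fit v = Vmax × S/(Km + S) to each culture, report means with 95% confidence intervals, and state whether S denotes total ammonium or free ammonia.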